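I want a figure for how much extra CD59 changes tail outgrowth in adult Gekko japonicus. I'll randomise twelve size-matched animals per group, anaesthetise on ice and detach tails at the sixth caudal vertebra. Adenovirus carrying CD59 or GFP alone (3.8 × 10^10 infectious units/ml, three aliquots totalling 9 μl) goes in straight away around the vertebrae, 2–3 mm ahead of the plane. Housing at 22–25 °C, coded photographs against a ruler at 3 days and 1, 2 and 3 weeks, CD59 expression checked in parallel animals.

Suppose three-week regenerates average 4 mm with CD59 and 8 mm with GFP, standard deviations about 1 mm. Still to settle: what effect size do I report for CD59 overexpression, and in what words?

Both groups share the chilling, injection, adenovirus and housing, so any slowing from those is already in the GFP baseline. With randomisation and coded photographs, I can attribute the gap to the CD59 construct.

The difference is 4 mm, with a standard error of about √(2/12) = 0.41 mm. On 22 degrees of freedom, the 95% margin is roughly 0.85 mm. The standardised effect is about 4.

With expression confirmed in the parallel animals, I'll report: "Adenoviral CD59 overexpression reduced three-week regenerate length by about 50% relative to GFP controls (4 versus 8 mm; difference 4 mm, approximate 95% CI 3.2–4.8 mm; twelve animals per group)."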